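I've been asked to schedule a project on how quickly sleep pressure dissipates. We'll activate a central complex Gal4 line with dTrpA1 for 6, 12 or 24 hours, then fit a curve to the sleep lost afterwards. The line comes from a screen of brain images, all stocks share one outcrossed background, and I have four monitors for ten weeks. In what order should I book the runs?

Genetic background would be the usual worry, but the shared outcross deals with it.

What bothers me is that one identifier stands for one population, beyond the territory where it was vetted. Anything else that it picks up gets counted as the real thing. Stool DNA searches in short bowel syndrome go wrong this way, reporting a bile acid pathway that is barely there, probably because other bacteria carry similar genes.

For me, the unvetted territory is the ventral nerve cord. If the line is active there, I could spend ten weeks fitting an after-effect of cord stimulation and calling it sleep pressure. Brain neurons can supply the induced sleep while the later loss depends on different cells, probably in the cord. With only one driver as precedent, I have to find out for ours.

So the first booking goes to the driver with and without tsh-Gal80, plus parental controls, run together through a 22°C baseline, 24 hours at 29°C and a full recovery day. I'll image GFP to confirm that Gal80 clears the cord and spares the target. I'll test its effect on each phase directly, since lost significance isn't enough, and check that induction is comparable. I'll book the duration series, with Gal80 included, only if both phases survive.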